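A probe that needs one molecular feature will report anything lacking that feature as absent. Take antithrombin, a protein used to detect a particular sulfate modification on cell-surface sugar chains. It binds only certain arrangements containing that sulfate. Delete one enzyme, and binding can vanish while most of the modification remains. A subset has been mistaken for the whole.

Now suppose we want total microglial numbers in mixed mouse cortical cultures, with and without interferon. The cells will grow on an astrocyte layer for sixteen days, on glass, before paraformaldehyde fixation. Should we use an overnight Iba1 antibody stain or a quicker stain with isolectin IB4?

Here too, one probe must cover a varied population, and any form it binds poorly will drop out. The lectin corresponds to antithrombin, and round and branched microglia to the different sulfated arrangements. Which cells escape is a matter of observation: in mixed rat cortical cultures, IB4 lights up round, activated cells, while branched ones can merge with the background. In mouse that is a suspicion, but it would leave untreated counts low and make activation resemble growth.

So choose Iba1, starting at 1:800 overnight at 4°C, and count every nucleus within a positive cell body. To settle the suspicion, double-stain untreated coverslips, score the lectin alone, then reveal Iba1 and see how many branched cells you missed. Unless the counts agree, keep IB4 for the round subset.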